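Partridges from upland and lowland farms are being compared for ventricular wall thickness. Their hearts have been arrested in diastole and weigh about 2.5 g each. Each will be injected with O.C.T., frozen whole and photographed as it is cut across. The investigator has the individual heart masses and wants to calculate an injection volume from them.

Each measurement comes from a frozen wall, so the fill must outline the cavity and leave that wall intact through freezing. Watery medium expands while freezing tissue stiffens, which probably explains why even one stroke volume can rupture the right ventricle. An end-diastolic fill is larger still.

Therefore, predict stroke volume from heart mass M in grams and halve it: 0.5 × 0.175 × M^1.05 mL. Here that gives 0.23 mL per ventricle. The half is a lightly tested working value, so freeze spare hearts first and reduce it if they tear.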